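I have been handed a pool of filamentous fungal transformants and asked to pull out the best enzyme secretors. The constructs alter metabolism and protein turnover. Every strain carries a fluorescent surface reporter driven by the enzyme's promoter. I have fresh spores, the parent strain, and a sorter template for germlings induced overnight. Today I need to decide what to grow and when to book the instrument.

Fluorescence can reveal an improvement only when the altered process affects output. Metabolism and turnover probably become limiting during heavy secretion, so overnight germlings could conceal my best strains. I will track secretion and harvest mycelium once it surges, starting around 72 hours of induction. Then I will make protoplasts in 1 M sorbitol, filter them, and sort the tail above a parent prepared alongside. Wall removal should leave enough reporter signal. If no tail appears, I will sample later. The explanation is tentative, so flask assays must confirm my picks.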